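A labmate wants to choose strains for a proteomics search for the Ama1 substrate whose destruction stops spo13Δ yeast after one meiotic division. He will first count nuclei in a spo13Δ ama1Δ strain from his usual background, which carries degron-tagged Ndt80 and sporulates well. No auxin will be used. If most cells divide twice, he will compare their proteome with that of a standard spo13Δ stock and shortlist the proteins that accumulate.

Nuclear counts and protein abundances both arise from a strain's whole genotype, and these two strains differ at NDT80 as well as AMA1. The uninduced degron leaves about a tenth of the usual Ndt80, even with no TIR1 present. Otherwise normal cells cope well, but about half of spo13Δ cells and most spo13Δ ama1Δ cells regain the second division. Untagged, both mutants divide once.

His preliminary count will therefore look encouraging, and he will go looking for a substrate to explain a rescue that the deletion alone cannot produce. Because Ndt80 is a transcription factor, his shortlist could also mix changes in expression with changes in degradation.

I would revise the work as follows.

First, he should make the single and double mutants with and without the tag in one background, and count nuclei in all four together. The untagged pair shows what the deletion does alone. Simply tagging both strains would confine every conclusion to tagged cells.

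Second, he should measure Ndt80 in uninduced samples at matched stages. The antibody must recognize Ndt80 itself so that the untagged level can be read.

Third, if he wants to explain the rescue, he can test its likely cause, reduced dosage, by returning tagged Ndt80 to normal abundance and seeing whether cells go back to one division.

Fourth, he should keep Ama1 under consideration despite the lack of rescue in untagged cells. Nuclear division in Cdc20-depleted spo13Δ cells requires Ama1, so it can matter in this mutant without its deletion being a suppressor.

Finally, he should drop the premise that losing Ama1 is enough to restore meiosis II. To learn which proteins depend on Ama1 for their removal in spo13Δ cells, he should submit stage-matched samples of the two untagged mutants for proteomics.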